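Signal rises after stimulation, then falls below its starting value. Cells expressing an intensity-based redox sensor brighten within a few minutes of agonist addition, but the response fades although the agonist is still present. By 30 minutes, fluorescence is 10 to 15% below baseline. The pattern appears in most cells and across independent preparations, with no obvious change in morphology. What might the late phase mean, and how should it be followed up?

My best bet is a real, transient oxidation superimposed on a falling baseline, from either bleaching or acidification. The fade itself is unsurprising, since receptors desensitize and cellular reductases reset the sensor. The undershoot needs controls before you interpret it.

I'd consider these causes, in order:

1. Bleaching or reversible photoswitching can easily cost 10 to 15% over 30 minutes. Image vehicle-treated cells identically, and capture a stimulated field only at baseline and 30 minutes. If the undershoot disappears with sparse imaging, reduce the exposure or frame rate and correct against vehicle.
2. Agonist-induced acidification dims many sensors, especially circularly permuted ones, for which a tenth of a pH unit can be enough. Repeat with the redox-insensitive cysteine mutant or a spectrally separate pH indicator. If pH falls, correct using the matched mutant or switch to a ratiometric, pH-resistant probe such as HyPer7 or roGFP2-Orp1.
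3. The sensor may really end up more reduced than it started, because stimulation can increase NADPH supply or lower basal oxidant production. This requires partial oxidation at rest, so add 2 to 5 mM DTT to unstimulated cells. If fluorescence doesn't fall by at least 10 to 15%, reduction is unlikely to explain the undershoot.
4. Focus drift, slight swelling or sensor redistribution can lower intensity without obvious shape changes. Use focus lock and compare total whole-cell fluorescence with your current measurement.

The quickest start is a single session covering vehicle, sparse imaging and DTT, followed by the mutant if the dip proves agonist dependent. Finish each run with saturating oxidant, such as 100 to 200 µM peroxide for a peroxide sensor, to confirm that it still responds.

If the undershoot survives sparse imaging, is absent in the mutant and appears with a ratiometric probe, treat it as biology. Then wash out the agonist or add an antagonist at 15 minutes to see whether it needs continued signaling, and measure NADPH over the same period.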